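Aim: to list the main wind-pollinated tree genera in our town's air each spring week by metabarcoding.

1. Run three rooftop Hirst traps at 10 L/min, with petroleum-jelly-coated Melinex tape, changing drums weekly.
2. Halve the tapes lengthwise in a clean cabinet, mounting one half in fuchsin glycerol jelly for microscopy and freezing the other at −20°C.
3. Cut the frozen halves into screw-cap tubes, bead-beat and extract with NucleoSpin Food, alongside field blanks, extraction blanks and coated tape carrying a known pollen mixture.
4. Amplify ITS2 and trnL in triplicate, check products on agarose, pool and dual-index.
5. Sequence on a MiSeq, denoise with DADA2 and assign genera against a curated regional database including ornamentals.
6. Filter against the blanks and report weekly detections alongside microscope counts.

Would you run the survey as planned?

We want a weekly list of the main tree genera, so the question is whether an abundant pollen could go missing or an absent one could appear. At 10 L/min, each trap samples about 100 cubic meters a week, and half the tape represents about 50. Even ten grains per cubic meter would give us roughly 500 grains for extraction. Cutting lengthwise preserves the whole week in both halves, so a brief flowering peak should reach both methods.

Could we lose the DNA along the way? Petroleum jelly might hinder extraction, and pollen walls are tough, but bead-beating followed by a kit designed for fatty, inhibitor-rich material is a sensible match. The known mixture sits on coated tape, so it tests those very steps. Fuchsin and mounting jelly never touch the molecular half, and a week on the drum should leave enough intact DNA for short amplicons.

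Next we have marker bias. ITS2 can recover some conifers poorly, while trnL cannot separate certain related genera, and plastid DNA content varies among pollens. The two markers cover many of each other's gaps, and a regional database containing ornamentals suits a town's planted trees. Some groups, such as the cypress family, may remain partly unresolved, but microscopy would expose a major pollen type that sequencing missed. Copy number differences would seriously distort abundances inferred from reads, but we are reporting detections and taking counts from the microscope.

False detections could come from handling or from reads assigned to the wrong sample. The clean cabinet, dual indexing and filtering against blanks limit these, and any remaining traces are unlikely to be mistaken for dominant genera beside the counts. Pollen blown in from elsewhere still belongs on our list, since we are describing the town's air.

The remaining risks mostly concern rare or closely related taxa, and I am fairly confident they will not undermine a survey of the main genera. I would run it as planned.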